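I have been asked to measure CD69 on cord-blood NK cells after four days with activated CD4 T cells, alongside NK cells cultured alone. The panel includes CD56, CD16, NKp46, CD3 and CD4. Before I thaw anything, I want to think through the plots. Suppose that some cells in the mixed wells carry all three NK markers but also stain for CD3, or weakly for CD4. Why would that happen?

Real NK cells do stain this way. When healthy-donor NK cells spend three days with autologous, bead-activated CD4 T cells, around 5–40% turn CD3-positive and many become CD4-dim, all while keeping their NK markers. The CD3 is probably handed over during contact, though bound vesicles or debris could also account for it. Nobody knows where the CD4 comes from. I therefore couldn't use either stain as proof that a cell had touched a T cell.

Cord blood and a four-day culture go beyond those conditions, but I can't assume they are safe. If the same thing happens, a CD3−CD4− gate will trim my mixed sample while leaving my control almost whole. I need an identifier that is in place before the cells meet.

1. I will check NK purity, because any T cells in the preparation will be labelled too.
2. I will give the NK cells 5 µM CFSE for 10 minutes at room temperature and wash them.
3. I will culture them with and without T cells for the full four days.
4. At harvest, I will break up clumps, stain, and select live, CFSE-positive singlets in every condition.
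5. I will keep CD3-positive and CD4-dim events, setting aside those with T cell levels of CD4 as suspected doublets or contaminants.
6. I will work out what share of the remaining cells a CD3−CD4− gate would remove in each condition.

A clearly larger loss in mixed wells would tell me that the problem exists here, without telling me how the markers arrived. The dye separates the two cell types well, but the case for it doesn't come from comparing activation between gates, so I can't predict whether CD69 would move up, down or at all.

Unless losses stay low and both gates give the same CD69 result across several cords, I will report everything from the CFSE gate.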